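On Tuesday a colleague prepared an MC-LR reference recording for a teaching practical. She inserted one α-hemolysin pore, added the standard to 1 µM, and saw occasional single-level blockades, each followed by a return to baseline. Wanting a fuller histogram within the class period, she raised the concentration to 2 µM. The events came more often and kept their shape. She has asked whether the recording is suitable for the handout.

Adding analyte is the usual answer to a low count, and its weakness is that an occupied pore also gives few events. That matters with wild-type aerolysin in 4 M KCl, which takes up microcystins readily and retains them. There, excess causes two-level blockades that often stay blocked, so one uses about 50 nM MC-LR, at most 25 nM MC-LY or MC-LW, and around 160 mV for hydrophobic congeners.

Her pore, however, was α-hemolysin, for which micromolar loading is normal. The aerolysin limits do not transfer to it. Her events also cleared, kept their shape and became more frequent after the addition, as expected when the supply of molecules limits the count. Raising the concentration was the right decision.

She can analyse the recording as planned. For each event, she should compute 100 × (I₀ − I)/I₀ from the open current I₀ and the blocked current I. She can then fit those values with a Gaussian and the durations with an exponential, and label the handout with the pore, electrolyte, voltage and concentration.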